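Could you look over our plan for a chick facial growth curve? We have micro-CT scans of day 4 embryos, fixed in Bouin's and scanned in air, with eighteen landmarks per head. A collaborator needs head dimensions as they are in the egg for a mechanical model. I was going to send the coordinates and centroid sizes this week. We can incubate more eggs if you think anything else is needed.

Set those eggs first, because your heads may be much smaller than they were alive. In young mouse embryos, Bouin's can remove over a quarter of linear size, beyond the customary 10–20%, so centroid size is divided by 0.735. That figure is thinly supported and other labs' experience varies, so measure your own for chick.

1. Split stage-matched embryos between your exact protocol and overnight 4% formaldehyde with 5% glutaraldehyde, followed by an hour in iodinated contrast agent.
2. Photograph each submerged, in a constant pose, when fresh, fixed and scanned.
3. Using identical landmarks, calculate r as final mean centroid size over fresh mean centroid size.
4. Divide your existing sizes by the Bouin's r, without a cube root. Send the raw values, r and rounded estimates.
5. Superimpose the landmarks, adjust for stage, and compare each head's Procrustes distance from its fresh self with repositioning error.

The glutaraldehyde mixture may lose under a tenth, but a head can keep its size and still deform in air. Your collaborator should know that enlarging the coordinates will not undo this.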